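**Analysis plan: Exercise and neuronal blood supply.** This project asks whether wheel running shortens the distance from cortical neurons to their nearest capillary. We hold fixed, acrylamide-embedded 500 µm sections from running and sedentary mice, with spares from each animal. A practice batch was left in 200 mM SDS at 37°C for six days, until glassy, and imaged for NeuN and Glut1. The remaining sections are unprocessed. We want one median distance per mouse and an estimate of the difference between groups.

These distances are valid only if both antibodies label the interior, because every missed capillary makes nearby neurons seem farther from blood. Six days of clearing puts that at risk. Labeling in such sections tends to peak after one to two days and loses depth by three, probably through epitope damage, however glassy the tissue looks. Not all laboratories find this, so we will verify it first.

1. We will clear spares from three mice for one, two or three days, stain for 18–24 hours, and acquire complete stacks at fixed settings.
2. For each antibody and plane, we will calculate signal as mean intensity inside the segmented mask minus mean intensity outside.
3. We will select the duration that gives deep half-maximum points for both antibodies while preserving brightness. Epitope loss can flatten a profile by reducing antibody depletion.
4. We will stain the study sections for three days and confirm both labels at the center.

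Only then will we calculate distances and compare per-mouse medians between groups, excluding the practice batch.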